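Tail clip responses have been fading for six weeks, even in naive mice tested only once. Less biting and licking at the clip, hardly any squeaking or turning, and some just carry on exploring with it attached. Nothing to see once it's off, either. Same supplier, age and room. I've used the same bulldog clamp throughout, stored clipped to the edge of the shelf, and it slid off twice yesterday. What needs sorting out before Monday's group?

Your clamp has most likely lost its grip. Storing it clipped to the shelf keeps the spring under load, and a gradual loss of every response in naive mice, plus the slipping, fits a weaker pinch. Replace it before Monday rather than bending it back.

Get several of the same model and compare them with the old one. Fix one handle, pull the other with a spring scale or force gauge at a marked point, and read the force when the jaws open to tail width. Check for worn, greasy or misaligned jaws too. Then try a new clamp on two or three naive mice outside Monday's group, at your usual tail position and cutoff, checking that it stays within your approved force and leaves no injury.

If brisk turning and biting return, record that force as your standard. Store the clamps closed on nothing, measure before each session, and keep an unused one as a reference. If responses stay weak, check whether your placement has drifted toward the thinner tip, where the spring opens less, and compare your technique with an early video. Postpone the group until controls respond normally.

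Flag the past six weeks of data as well. Comparisons across dates are confounded, and even groups tested together may have responded too little to show a difference.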